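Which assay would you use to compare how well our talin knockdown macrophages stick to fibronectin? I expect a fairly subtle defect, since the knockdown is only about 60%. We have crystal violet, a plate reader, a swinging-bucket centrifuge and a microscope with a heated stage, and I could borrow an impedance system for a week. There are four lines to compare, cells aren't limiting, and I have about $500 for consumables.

I'd use a centrifugation assay with a crystal violet readout. It applies a uniform, adjustable force, so it can reveal a modest loss of adhesion strength that hand washing would bury in noise, and it fits your budget.

1. Coat 96-well plates overnight at 4°C with fibronectin at 1, 3 and 10 µg/ml, then block for an hour with 1% heat-denatured BSA. Include BSA-only wells, since macrophages stick to many surfaces.
2. Lift cells with EDTA, wash, check viability and resuspend in serum-free medium containing calcium and magnesium. Seed about 40,000 per well, with six wells per condition and all four lines on every plate.
3. Spin briefly at about 50 g to synchronize contact, then incubate for 15 to 30 minutes at 37°C. Longer incubations can let the knockdown catch up.
4. Fill the wells completely, seal without bubbles and spin inverted for 5 minutes. Pilot separate plates at about 50, 200 and 500 g, and choose conditions that retain 50 to 70% of control cells.
5. Drain while inverted, fix, stain with 0.1% crystal violet, wash, dissolve in 10% acetic acid and read at 590 nm.
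6. Subtract cell-free blanks and normalize each line to its own input wells, fixed without washing on a parallel plate. Repeat on at least three days, treating each day as one replicate.

If the cells won't come off, reduce the attachment time and fibronectin. Use a non-targeting line as the reference and EDTA-treated cells to confirm that you can detect lost adhesion. Check talin levels in the same batches, since knockdown can drift.

Your heated stage provides the best second assay: measure spread area over the first hour, as partial talin loss may affect spreading more than attachment. Impedance is worth borrowing if you need detailed kinetics, but it mixes attachment with spreading, and the plates could consume most of your $500.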